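After a day in water, a polyvinyl alcohol nanofiber membrane still looks perfect, yet its blended adhesion peptide has leached away. Cells grip it no better than plain fibers. Treating it with strong base first prevents this, by an unexplained route. More generally, a framework can outlast processing without keeping what it carried.

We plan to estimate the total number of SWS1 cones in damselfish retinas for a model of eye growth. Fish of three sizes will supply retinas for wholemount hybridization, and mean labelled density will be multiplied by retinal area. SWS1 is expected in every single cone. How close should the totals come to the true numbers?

**What to notice.** An inventory is being taken after extensive washing, when weakly secured items may already be gone. The match is one of pattern:

- The fiber mesh corresponds to the retinal sheet.
- The peptide corresponds to the exposed photoreceptors.
- The water soak corresponds to hybridization and its washes.

**What to predict.** Totals are liable to fall short by varying amounts, so the model could misstate how quickly cones are added.

**What to do.** Hybridized wholemounts can yield too few cones, probably because processing removes some. The alkali remedy does not transfer, but single cones can be counted without a probe. At each size, hybridize one eye per fish to confirm their SWS1 identity in intact patches. Fix the other, leave it unhybridized, and count single cones at roughly 200 systematic random sites. Aim for a coefficient of error under 0.1, and calculate totals from this retina's density and area.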